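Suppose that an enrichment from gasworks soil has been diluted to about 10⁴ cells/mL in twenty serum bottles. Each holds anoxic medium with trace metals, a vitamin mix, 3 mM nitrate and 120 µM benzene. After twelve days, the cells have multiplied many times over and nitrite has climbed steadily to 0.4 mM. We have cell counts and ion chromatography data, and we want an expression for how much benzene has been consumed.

Begin with where nitrite comes from. Oxidizing benzene releases 30 electrons, and reducing nitrate to nitrite accepts two. The yield is therefore 15 nitrite per benzene, or about 10 allowing for biomass, which would suggest 27–40 µM consumed. However, the full balance is:

Nitrite accumulated = nitrite from benzene + nitrite from other donors − nitrite reduced further.

After heavy dilution, degraders are scarce and may stay inactive for weeks. Their neighbours can grow meanwhile, apparently on additives such as vitamins, so the second term alone can explain 0.4 mM. **The best present answer is that probably little or no benzene has been consumed.**

Once degradation starts, nitrite tends to accumulate more slowly and fall behind nitrate loss. The third term now matters, so subtracting the background and applying the theoretical yield can underestimate consumption severalfold. Nitrite alone cannot separate the three terms, which leads to these steps.

1. Report the present data as nitrate-reducing activity.
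2. Measure benzene by gas chromatography in every bottle, alongside uninoculated, benzene-free and vitamin-free controls.
3. Using the same bottles, plot nitrite against nitrate consumed, and benzene against nitrite. Find where the first slope drops below one, and confirm that benzene loss begins there.
4. Group bottles by degradation stage, because their lags differ.
5. Estimate degrader abundance as copy-number-corrected 16S fraction × total cell count, because totals include everything else that grew. Peptococcaceae are candidates to follow.
6. Assuming denitrification, calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Subtract the benzene-free value and compare the remainder with 30 × benzene lost, allowing for biomass.

The evidence for this pattern is narrow, and the vitamins' role is inferred from timing. Locate your own transition, and take similar nitrite in benzene-free bottles as a sign of other donors.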